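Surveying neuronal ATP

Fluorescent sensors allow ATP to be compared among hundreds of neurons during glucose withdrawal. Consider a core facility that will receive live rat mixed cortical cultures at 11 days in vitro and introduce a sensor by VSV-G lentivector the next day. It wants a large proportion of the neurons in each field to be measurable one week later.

Most people would first add more vector, which spends stock on poorly receptive cells. Hyaluronidase gets the same dose into more neurons. Add fresh bovine testicular enzyme (Type I-S) alongside the vector for at least two days, comparing 0, 10 and 30 U/mL in sister wells. These amounts alone cause no measurable rise in death, though higher ones can kill, and their effect on metabolism is unknown. After a week, select the lowest dose that usefully increases labelling. Omit it if there is no gain, neurons are lost or ATP responses shift.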